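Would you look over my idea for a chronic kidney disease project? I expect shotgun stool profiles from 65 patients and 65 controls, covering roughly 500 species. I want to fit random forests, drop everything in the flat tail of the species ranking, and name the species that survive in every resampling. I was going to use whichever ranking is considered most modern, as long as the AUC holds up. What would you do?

I would use ordinary Gini importance. The modern choice would be SHAP, but in cohorts like yours it leaves fewer gut species surviving every split. Watching AUC won't catch this, because the two give similar accuracy.

Set up ten 80/20 splits and grow 20 forests on each training set. Average their `feature_importances_`, sort from high to low, and discard everything past the knee. Repeat with what remains for up to five rounds, then choose the round with the top median AUC. Name the species kept in all ten splits, and also list those kept in at least eight and at least one. Show the full model's AUC too, as removing taxa sometimes lowers it.

Other groups' experience with the two metrics is mixed, so confirm the difference yourself. Apply both to your first-round forests and count unanimous species, once at each knee and once with equally long lists. See that Gini's extra species aren't merely those with many distinct abundance values. Unless those checks point the other way, write up the Gini list.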